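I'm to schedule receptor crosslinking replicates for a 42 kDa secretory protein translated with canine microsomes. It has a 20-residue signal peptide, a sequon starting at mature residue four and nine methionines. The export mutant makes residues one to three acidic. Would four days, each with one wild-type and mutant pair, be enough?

Every repeat rests on one edit in a crowded spot. Overlapping functions can fail together, with the targeted one taking all the blame. In fly neurons, prolonged silencing of one release gene can also deplete its partners, possibly through shared regulation.

My edit adjoins a glycosylation site, so I might reproducibly charge a missing sugar's effects to the motif. Acidic residues between cleavage site and sequon can prevent the glycosylation that wild type receives, despite normal cleavage. Reports conflict, so I must check ours.

I'll first make asparagine-to-glutamine versions of both constructs and compare protease-protected bands, with and without Endo H. If the mutant matches both standards, 2–3 kDa below wild type, and only wild type shifts, each replicate day must include the glycan-free pair.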